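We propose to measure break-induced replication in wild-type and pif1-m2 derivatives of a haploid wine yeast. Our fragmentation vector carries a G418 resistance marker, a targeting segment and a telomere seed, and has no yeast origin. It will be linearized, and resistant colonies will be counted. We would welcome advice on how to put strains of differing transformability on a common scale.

Background from uncut vector is the usual objection, but without an origin it cannot persist as a plasmid. My concern is the yardstick still to be chosen, because one that reacts to genotype writes its own reaction into every result. A reductant used to zero a peroxide sensor, for example, can push the signal upward in leaves with disturbed redox balance, making them seem less oxidised.

The tempting yardstick here is your own vector, left circular and given an origin. It would bring telomeric DNA into cells short of nuclear Pif1, and any resulting loss of colonies would flatter the mutant's repair.

Such a circle needs no repair, yet can give no transformants in S288C pif1-m2, probably on account of the seed. Wine strains may differ, so pilot both kinds of circle in both genotypes before trusting a seed-bearing one. I recommend specifying a seed-free CEN/ARS plasmid with the same marker, transformed at 100 ng in parallel with the linear vector. Apply it to wild type too, as efficiencies obtained with different controls cannot be pooled or compared.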